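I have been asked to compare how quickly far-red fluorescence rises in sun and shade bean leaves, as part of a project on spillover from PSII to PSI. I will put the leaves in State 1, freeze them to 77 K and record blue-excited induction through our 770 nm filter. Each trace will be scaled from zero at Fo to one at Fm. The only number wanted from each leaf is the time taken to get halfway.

Does my filter matter? It would if I were estimating the amount of spillover. In State 1 leaves such as spinach, Fv/Fm is lowest near 750 nm, and detecting further out raises apparent spillover. I would then scan the beans first and allow for direct PSII emission.

But I only need a half-time. Direct PSII emission and spillover both follow the 690 nm time course, so their proportions cannot change the normalised curve. Constant PSI fluorescence drops out when I subtract Fo. I will keep the filter, apply no correction and read off when (F − Fo)/(Fm − Fo) reaches 0.5.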